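Can taking away less do more harm? In virus-infected mice, removing either of two T cell classes, CD4 or CD8, can lower survival, while removing both leaves it near normal. Nobody knows why, though the remaining class may cause damage once unrestrained.

The scaffold protein beta-spectrin barely binds one partner in yeast assays when its first domain is cut off. Cut away the next helix too, and binding becomes strong, probably because that helix hid the site. In both cases, the halfway state understates what the rest can do.

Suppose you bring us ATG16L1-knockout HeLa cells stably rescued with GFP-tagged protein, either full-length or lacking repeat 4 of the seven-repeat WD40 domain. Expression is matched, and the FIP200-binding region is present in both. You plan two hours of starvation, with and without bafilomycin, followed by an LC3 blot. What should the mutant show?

Your construct removes part of a cooperating unit. The parts left behind in such designs can obstruct functions that would survive complete removal. Here six repeats of a closed propeller correspond to the remaining T cells or the retained helix, although the resemblance implies no shared mechanism. Expect LC3-II near knockout levels, even with bafilomycin, which could wrongly suggest a special role for repeat 4.

Losing one ATG16L1 repeat can be worse than losing all seven. Canonical lipidation essentially stops, and deleting repeat 2 can prevent FIP200 binding despite an intact site, possibly through misfolding or obstruction. Reports on this domain differ between labs, so we ask you to check with knockout and whole-domain deletion lines alongside. The latter can respond hours late, so sample at 0, 1, 3, 6 and 12 hours, subtracting normalized LC3-II without bafilomycin from that with it. Co-immunoprecipitate FIP200, and compare long-lived protein degradation in untreated lines, since whole-domain removal can also suppress basal turnover.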